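How can a bacterium live without an essential system? Slow-growing mycobacteria normally die without their ESX-5 secretion machinery, but a leaky outer membrane lets them manage. Select for mutants lacking it, and you also select for accidental membrane defects. Restore the gene, and their unusual antibiotic sensitivity remains.

The general point is that demanding growth from something you have damaged favours the individuals that found a way round the damage. Now try a different problem.

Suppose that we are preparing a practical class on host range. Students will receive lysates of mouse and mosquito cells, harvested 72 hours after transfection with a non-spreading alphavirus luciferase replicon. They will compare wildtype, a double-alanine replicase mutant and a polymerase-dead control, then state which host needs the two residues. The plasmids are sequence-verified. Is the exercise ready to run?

Look at when the verification happens. It comes before days of copying by a sloppy polymerase. Our alanines are the missing secretion system, and RNA amplification is the demand for growth. Any molecule that escapes the defect can supply most of the light, and the students would credit it to the mutant. The dead control copies nothing, so it gives no warning.

There is one useful difference. The bacteria escape through assorted faults elsewhere, best detected by testing the membrane. Our RNA can simply regain its original sequence, which we can read.

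And it can do so quickly. Within 48 to 72 hours, wildtype can dominate in mosquito cells while mouse cells keep the mutant. The class would declare the residues unnecessary in insects when both hosts need them. So add a step: collect RNA with every lysate, remove template DNA, and sequence across the mutations beside the input. Have students inspect the peaks before answering, and score any rise in wildtype as reversion.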